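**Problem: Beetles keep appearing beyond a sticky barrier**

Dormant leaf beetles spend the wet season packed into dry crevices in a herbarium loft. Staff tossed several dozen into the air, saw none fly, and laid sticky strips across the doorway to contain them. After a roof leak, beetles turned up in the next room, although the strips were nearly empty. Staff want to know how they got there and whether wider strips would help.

Check for flight before buying more strips. Tossing may draw nothing from a dormant beetle that would take off to escape a soaking, and the leak could have supplied that motive.

Make an island by half covering an earthen tile with water in a tray, with a gap all around it. In a closed room, put roughly 20 randomly gathered dormant beetles on the wet surface. If they seek dryness, they will want to leave, and the moat makes flying the way out. Time a first batch to set a generous, fixed observation period. Then count how many of a fresh batch fly, remain or enter the water.

Any takeoff means that strips alone cannot be trusted, so screen the openings. It does not tell you how far the beetles travel.

This approach has only been described for a darkling beetle, so watch whether your species actually avoids wetness. If yours sit calmly or paddle away, try a different escape stimulus. A lack of takeoffs still would not prove them flightless.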